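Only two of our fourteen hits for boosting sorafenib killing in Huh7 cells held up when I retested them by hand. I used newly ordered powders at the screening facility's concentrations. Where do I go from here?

Push ahead with the two, and give the other twelve one proper second chance. Two of fourteen is not unusual for a primary screen, especially at a single dose, because picking the top wells also picks lucky noise.

The next likeliest explanation is a shift in effective dose. Match the facility's seeding density, timing, readout and serum, since sorafenib is heavily protein bound. Rerun your sorafenib curve, then test each compound at six threefold dilutions spanning the screening dose, with and without sorafenib at its IC20 to IC30.

The library material may also differ from your powders, so request a little and run them side by side. If only the library sample works, check both by LC-MS for impurities, degradation or mistaken identity. If neither works, drop the compound. If both work at a different dose, it's back on the list.

For the confirmed pair, run a six by six dose matrix three times and score it with Bliss or Loewe in SynergyFinder, since they could simply be adding their own toxicity. Then confirm killing with a death stain, and repeat in a second line such as Hep3B. An unrelated inhibitor of the same target, or a knockdown, will help you decide which deserves mechanistic work.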